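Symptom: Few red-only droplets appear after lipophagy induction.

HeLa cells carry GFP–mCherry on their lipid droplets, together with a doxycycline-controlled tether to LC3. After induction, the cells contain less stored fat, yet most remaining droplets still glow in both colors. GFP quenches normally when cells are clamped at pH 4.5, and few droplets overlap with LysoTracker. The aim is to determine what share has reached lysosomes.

Likely cause: Lipid-filled lysosomes may be too weakly acidic to quench GFP, and some may have discharged their cargo. LysoTracker also needs acid, so its agreement is no reassurance. Clamping overrides the actual lysosomal pH and cannot reveal the fault.

Fix: Locate droplets without relying on acidity. In induced and control cells, image tagged LAMP1 and a neutral lipid stain in channels clear of the reporter, and score complete enclosure in three dimensions. Call a droplet positive when its mCherry/GFP ratio exceeds the 99th percentile in neutralized cells. For each condition, calculate:

Lysosomal fraction = (p − b)/(s − b).

Here p is the positive fraction overall, s is that among enclosed droplets, and b is that among free ones. Never borrow s from the control, because induction may lower it. Use enclosure alone when s and b converge.

Also check: Compare surface LAMP1 on intact cells, and triglyceride in cells and serum-free medium, at roughly six hours. More surface LAMP1 and released triglyceride suggest exocytosis, which leaves even corrected counts below cumulative delivery.

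Limits: This behavior is known mainly from synthetic tethers. If s stays high throughout, ordinary thresholding is adequate.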